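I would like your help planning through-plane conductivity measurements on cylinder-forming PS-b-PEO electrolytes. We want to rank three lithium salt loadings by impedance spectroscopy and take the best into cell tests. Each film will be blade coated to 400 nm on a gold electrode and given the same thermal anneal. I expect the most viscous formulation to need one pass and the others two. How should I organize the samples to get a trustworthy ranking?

Compare one-coat and two-coat films of each formulation before you rank the salt loadings. Make a few by each route, adjusting solution concentration or blade speed until the measured totals agree at 400 nm. Check that the second pass leaves the first layer largely intact. Anneal them together under your usual conditions, then examine cross-sections for PEO cylinders that span the film.

Through-plane conductivity depends on those paths, and matching thickness and heat treatment does not guarantee matching orientation. In PS-b-PMMA on a neutral surface, two coats give vertical PMMA cylinders where one equally thick coat gives random ones, perhaps because each layer briefly orders on its own. With polystyrene cylinders, two coats instead give a flat orientation. Your electrolyte on gold could shift either way or not at all, so your present plan risks attributing a coating effect to salt.

Where the cross-sections match, use whichever route is convenient for that formulation. Where they differ reproducibly, fix the coat count that gives the better spanning channels, and run the ranking and cell tests on films made that way.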